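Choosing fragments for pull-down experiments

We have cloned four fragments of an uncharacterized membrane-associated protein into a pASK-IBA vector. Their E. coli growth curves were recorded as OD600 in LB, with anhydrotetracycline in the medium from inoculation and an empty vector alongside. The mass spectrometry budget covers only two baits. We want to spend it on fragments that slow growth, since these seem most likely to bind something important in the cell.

Repeat the curves with induction at OD600 0.5 before choosing baits. Anhydrotetracycline given at inoculation can slow cells carrying only the vector. An active fragment may then resemble its control and be discarded, while a harmless one looks inhibitory beside its uninduced culture.

1. Start at least three independent cultures per fragment and for the matching empty vector, all in one host, so that you can estimate variation. Include plasmid-free cells without antibiotic, remembering that they can grow normally even when vector carriers suffer.
2. Dilute the overnight cultures to OD600 0.05 and grow them to 0.5 without inducer. This wait matters most, because it can spare the control while leaving growth arrest detectable.
3. Split each culture, giving one half 0.2 µg/mL anhydrotetracycline and the other solvent. Each culture now has its own reference.
4. Read OD600 immediately and every 30 minutes for four hours. Dilute dense samples, which otherwise read too low.
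5. Confirm that the two empty-vector curves overlap, since an inhibited control compromises the ranking. If they separate, use less inducer or add it later, and verify that the fragments are still made.
6. At a time chosen beforehand, such as two hours, calculate D = log2(final OD / OD at induction). Counting doublings works even when growth is no longer exponential.
7. Calculate ΔD = D(induced) − D(uninduced) for each culture. Shortlist fragments whose values are consistently more negative than the vector's.
8. Examine those cells microscopically, because filaments distort OD. Retest bulky fusions with a small tag, because the fusion partner may contribute.

Mild effects can escape this short window. Before rejecting a borderline fragment, induce the empty vector at 0.1, 0.25 and 0.5, then retest at the earliest harmless density. Support for 0.5 is limited and the sampling schedule is only a convenience, so never skip step 5.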